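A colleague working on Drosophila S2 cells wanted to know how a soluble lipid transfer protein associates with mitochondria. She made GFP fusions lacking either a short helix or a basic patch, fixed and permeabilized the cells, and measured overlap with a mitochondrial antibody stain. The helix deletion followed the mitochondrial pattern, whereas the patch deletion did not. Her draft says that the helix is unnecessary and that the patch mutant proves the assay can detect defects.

The overlap describes only the protein that survived preparation. If unbound molecules were extracted, a helix mutant with very little mitochondrial binding could still match the marker closely. A dispersed mutant on the next coverslip does not exclude this, because similarly defective constructs can look different once fixed. Preparation can also strip away true localization, so the patch result is equally open.

For now, the draft should read: "After fixation, the helix deletion is detectable at mitochondria and the patch deletion looks dispersed; whether either element is required for efficient targeting remains unresolved."

To settle it, she should image living cells at their growth temperature, with expression close to native levels and no saturated pixels. A live mitochondrial dye should define the mask under one thresholding rule. The percentage targeted is 100 times the background-corrected GFP sum in that mask, divided by the corresponding whole-cell sum. About 20–30 cells per construct, from several transfections, should be compared with wild type.

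Findings vary between systems, so paired live and processed samples should establish whether her fly protein behaves this way.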